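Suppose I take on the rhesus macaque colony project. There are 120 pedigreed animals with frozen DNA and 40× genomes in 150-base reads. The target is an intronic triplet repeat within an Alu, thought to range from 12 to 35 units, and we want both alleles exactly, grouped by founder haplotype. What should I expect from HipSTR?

The largest alleles take up most of a read. Whenever a measurement needs both ends of something in one random snapshot, usable snapshots dwindle well before the thing outgrows the frame. Allowing 10 bases of flank on each side, I'd get about twelve spanning reads for 12 triplets and three for 35, with further losses in mapping the Alu.

At a human Alu-embedded triplet repeat, this is probably why standard callers can contradict long-read amplicons in most carriers of longer normal alleles. For macaques it's only a suspicion, but I'd anticipate surplus short homozygotes, making some founder haplotypes appear too short.

I'll plan on long-range amplicons from every animal compared, with about 3,000 nanopore reads across the repeat as a starting point, and trace founder haplotypes from short-read SNPs. I'll hold the basecalling model fixed and validate a subset by fragment analysis, as depth alone can't establish exact counts. To settle whether HipSTR could take over later, I'll compare it with those validated counts in a few dozen animals enriched for long alleles, scoring exact agreement for both alleles, missed alleles and signed error by length.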